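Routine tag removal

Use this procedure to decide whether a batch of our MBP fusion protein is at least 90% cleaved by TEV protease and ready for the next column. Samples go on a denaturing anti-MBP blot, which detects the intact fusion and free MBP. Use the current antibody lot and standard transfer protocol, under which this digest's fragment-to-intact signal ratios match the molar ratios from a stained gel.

1. Keep the specified lot and protocol. Band fractions mislead when forms give unequal signal per molecule, which can happen despite a shared epitope. Here, agreement with stain intensity divided by mass already shows that both forms respond similarly.
2. Take an unsaturated image and subtract background, so that intensity follows amount.
3. Calculate percent cleavage as 100 × free MBP signal / (free MBP signal + fusion signal). These two forms need no correction.
4. Record that raw percentage, and send batches at or above 90% to the column.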